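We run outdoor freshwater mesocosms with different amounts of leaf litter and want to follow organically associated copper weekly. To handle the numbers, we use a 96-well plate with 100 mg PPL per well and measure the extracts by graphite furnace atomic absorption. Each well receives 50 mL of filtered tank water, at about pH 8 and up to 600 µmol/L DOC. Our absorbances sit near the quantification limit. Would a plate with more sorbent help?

Capacity is unlikely to be the trouble. You load at most 0.03 mmol carbon onto a bed that can take about 0.1 mmol. The larger loss occurs because most copper-binding organic molecules are ionised at pH 8 and stick poorly to PPL, whatever the format or detector.

Add trace-metal-grade HCl to each filtered sample until it reads pH 2. Wet the wells with methanol, equilibrate with 0.01 M HCl and draw the samples through gently. After two well volumes of 0.01 M HCl, dry with nitrogen and elute with at least 0.5 mL methanol. Evaporate this and redissolve in dilute nitric acid for the furnace.

Although acid knocks some copper off its ligands, four times the carbon carrying half as much copper per carbon still gives about double the signal.

That estimate is borrowed from sparse river data, and leaf leachate may differ. Split one tank sample across replicate wells at each pH, including blanks. Then hold the pH constant all season and report it, since the extracts need not preserve native speciation.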